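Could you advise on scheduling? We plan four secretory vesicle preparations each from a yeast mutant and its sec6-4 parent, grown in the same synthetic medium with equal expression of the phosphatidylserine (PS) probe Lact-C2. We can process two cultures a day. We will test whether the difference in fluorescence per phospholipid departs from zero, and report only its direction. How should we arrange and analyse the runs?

Probe abundance is the usual concern, but yours is equal. A subtler issue is that a total containing other contributions overstates the component it is named for. Your assay has that property: after growth in synthetic medium, vesicles without PS may give around two-thirds of the parental fluorescence. Anyone reporting a percentage of exposed PS must subtract a same-medium cho1Δ (PS-free) value, or a near-complete loss will look modest.

You, however, are testing a difference. Taking the same day's background value from both strains leaves that difference exactly as it was, along with its sign and test statistic. The correction couldn't change your answer.

Go ahead with your two strains. Prepare one mutant and one parent on each of four days, from fresh cultures, alternating which you handle first. Keep the fluorimeter settings fixed, and run a paired test on the four pairs.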